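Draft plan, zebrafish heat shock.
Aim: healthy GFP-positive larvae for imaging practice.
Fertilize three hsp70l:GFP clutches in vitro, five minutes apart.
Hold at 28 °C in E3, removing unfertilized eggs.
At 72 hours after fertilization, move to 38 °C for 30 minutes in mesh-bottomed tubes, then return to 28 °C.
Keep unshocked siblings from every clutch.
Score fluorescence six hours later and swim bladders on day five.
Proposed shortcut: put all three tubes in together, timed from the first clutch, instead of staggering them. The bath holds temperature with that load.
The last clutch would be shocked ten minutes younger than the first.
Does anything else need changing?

Ten minutes out of 72 hours is about a quarter of one percent of the larvae's age. Where would a gap that small matter? Close timing earns its place in early embryos, when cleavages come roughly every fifteen minutes and a short delay can put a treatment on the other side of a division. It also matters when a pulse is aimed at a brief patterning event.

Neither applies at three days. The larvae are hatching or hatched, development is staged in hours, and siblings within one clutch will already differ by more than ten minutes' worth of growth. The hsp70l promoter is inducible well before and well after this age, so there is no threshold of responsiveness for the youngest clutch to miss.

Could sharing the bath change the dose? Three tubes might cool a small bath, but this one holds temperature with that load. Mesh bottoms let warm water reach the larvae almost immediately and make the return to 28 °C equally prompt. Moving the tubes together gives every clutch the same exposure, with fewer timers to watch.

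Is the dose itself suitable for animals that need to stay healthy? Thirty minutes at 38 °C is within the ordinary range for this promoter and is generally well tolerated at this age. Six hours allows GFP to be made and to mature. Some larvae may stay dark if the parents are hemizygous, and the lens can glow without any shock, but scoring against unshocked siblings will distinguish induced larvae from both. For imaging practice, it is enough to pick the bright ones.

That leaves the possibility of a poor clutch from in vitro fertilization being mistaken for heat damage. Keeping controls from every clutch already separates those explanations, and by day five swim bladder inflation is a reasonable sign of health that a ten-minute offset will not distort.

Put all three tubes in together, timed from the first clutch, and run the rest as drafted. Nothing else needs changing.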